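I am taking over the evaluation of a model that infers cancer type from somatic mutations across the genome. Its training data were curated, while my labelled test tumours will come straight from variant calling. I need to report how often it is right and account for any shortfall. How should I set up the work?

I'd be tempted to attribute a shortfall to miscellaneous bad calls, but that could hide one fixable error. For one attention network and pipeline, dropping a single context-specific artefact wins back around four-fifths of what unfiltered input loses.

So I'll compare raw and fully filtered accuracy without touching the model. Then I'll delete from the raw set only the failed calls of the substitution class most enriched over training, and rescore. Recovering most of the difference means that class dominates and those calls must stay excluded. The predictions I deliver will come from fully filtered calls.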